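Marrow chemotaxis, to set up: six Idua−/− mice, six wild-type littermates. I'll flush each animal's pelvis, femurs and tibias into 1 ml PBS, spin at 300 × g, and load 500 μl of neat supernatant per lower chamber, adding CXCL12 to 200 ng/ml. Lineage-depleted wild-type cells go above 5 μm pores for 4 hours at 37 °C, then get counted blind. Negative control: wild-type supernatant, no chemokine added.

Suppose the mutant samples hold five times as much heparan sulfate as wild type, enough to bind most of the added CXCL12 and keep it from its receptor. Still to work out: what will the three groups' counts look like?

Let's start with what is in the lower well. CXCL12 is about 8 kDa, so 200 ng/ml is roughly 25 nM, or 100 ng per chamber. That is around the usual working optimum for mouse progenitors, whose response builds over tens of ng/ml.

Could the marrow's own CXCL12 saturate the response? We are diluting some tens of microlitres of marrow into a millilitre and spinning out the cells, so we expect roughly a few ng/ml at most. It would need to be tens of times higher to rival our addition. Other proteins, including proteases that clip CXCL12, could lower migration over four hours, but they are diluted too and occur in both genotypes. They would need a large mutant excess to compete with the sequestration we have assumed.

Next we ask whether binding most of the chemokine leaves enough to give a full response anyway. Suppose, roughly, that the mutant fluid binds 90%, a bound-to-free ratio of nine. With a fifth as much heparan sulfate, the wild-type ratio is about two. That leaves about 20 ng/ml free in mutant wells against 70 ng/ml in wild-type wells. These values lie on the rising part of the usual migration curve, so we should see a difference, though not necessarily a fivefold one. We would need much higher free concentrations for sequestration to help migration by relieving desensitisation.

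So we expect the highest counts with wild-type supernatant plus CXCL12, clearly fewer with mutant supernatant plus CXCL12, and the fewest in the no-chemokine control. The mutant counts should probably stay above background, approaching it if binding is nearly complete. To attribute that drop specifically to heparan sulfate, we can treat mutant supernatant with heparinase before adding CXCL12 and look for restored migration.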